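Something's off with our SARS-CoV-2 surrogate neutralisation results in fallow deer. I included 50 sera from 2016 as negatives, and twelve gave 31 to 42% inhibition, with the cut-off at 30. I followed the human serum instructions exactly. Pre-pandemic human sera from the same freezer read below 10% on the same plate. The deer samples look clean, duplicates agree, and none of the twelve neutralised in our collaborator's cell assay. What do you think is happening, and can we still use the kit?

This is almost certainly nonspecific inhibition by deer serum, for which the human dilution and cut-off were not designed. Cross-reacting antibody to another coronavirus is less likely. You can probably still use the kit as a screen.

- Titrate your negatives and neutralisation-positive deer sera in kit buffer, from the kit dilution through three twofold steps. Nonspecific blocking may fade before true antibody does. If any dilutions clear the false positives, choose the one detecting the most true positives.
- Otherwise, set a deer cut-off from all 50 negatives, including the twelve. The mean plus three standard deviations is a reasonable start.
- Check either change on separate pre-pandemic sera, and on weak positives to see what sensitivity you lose. To make weak positives, dilute strong ones in negative deer serum.
- Try heating a subset at 56°C for 30 minutes, with positives alongside. This needs its own cut-off.

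Meanwhile, confirm anything at or above 30% in the cell assay, and use that as your main test if weak positives overlap the negatives.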